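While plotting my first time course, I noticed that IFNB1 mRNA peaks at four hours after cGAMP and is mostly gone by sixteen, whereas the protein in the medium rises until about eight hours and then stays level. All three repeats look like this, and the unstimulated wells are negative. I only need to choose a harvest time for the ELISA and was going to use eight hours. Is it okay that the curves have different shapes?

Yes, that is the expected pattern, and eight hours is a good harvest time. The mRNA shows what the cells are making at that moment, and it falls because transcription shuts off and the transcript is short-lived. The protein accumulates in the medium, so it lags behind and levels off as secretion winds down.

With three matching repeats and negative unstimulated wells, you can go straight ahead. For the harvest itself:

1. Keep the cell number, medium volume and timing the same across wells, since all three affect the concentration you measure.
2. Spin the supernatants at about 500 g for five minutes to remove cells, then freeze them at −80 °C in single-use aliquots, because IFN-β tolerates repeated thawing poorly.
3. Use your time course values to choose a dilution that lands in the middle of the standard curve. If a new treatment might raise the response, run a second dilution too.

If eight hours makes for an awkward day, an overnight harvest at sixteen is also fine, given your plateau, as long as you use one time throughout a comparison. When you want matching qPCR data, lyse a parallel plate at four hours.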